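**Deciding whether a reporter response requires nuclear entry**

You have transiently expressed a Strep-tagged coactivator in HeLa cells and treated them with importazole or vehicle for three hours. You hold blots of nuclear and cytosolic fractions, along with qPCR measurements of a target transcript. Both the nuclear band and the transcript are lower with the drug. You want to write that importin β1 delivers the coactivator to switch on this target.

**Possible problem:** The cells may just contain less coactivator. Even a three-hour importazole exposure can reduce levels of protein made from a transfected plasmid, which could explain both observations. Establish the import defect before building on it.

**Action:** Repeat the experiment at least three times alongside a Strep-tagged protein that stays outside the nucleus, using the same promoter and treatments. Its cytosolic band reports the general decline, and its nuclear band defines background. Correct nuclear signals with lamin and cytosolic signals with GAPDH. Then divide the coactivator's nuclear drug-to-vehicle ratio by its cytosolic drug-to-vehicle ratio.

**Interpretation:** Values reliably below one support an import defect, even if the cytosolic band fades, as long as the control lacks a similar nuclear loss. Values around one suggest only depletion. Bands near background cannot settle the matter. Linking the defect to transcription needs further evidence, because the drug affects other cargoes too.

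**Verify locally:** Depletion varies between systems and labs, and the control may not mirror your coactivator. Blot whole lysates of each, with and without drug.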